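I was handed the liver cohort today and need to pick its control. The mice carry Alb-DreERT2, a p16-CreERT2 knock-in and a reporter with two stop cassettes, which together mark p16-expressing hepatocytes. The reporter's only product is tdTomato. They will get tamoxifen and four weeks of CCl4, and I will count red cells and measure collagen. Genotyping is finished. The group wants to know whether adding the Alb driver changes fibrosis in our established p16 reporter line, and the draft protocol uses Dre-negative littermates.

Do I need a control that keeps the Alb driver? That matters when Dre leaves most hepatocytes one leaky stop away from making diphtheria toxin receptor, so that weeks of toxin can scar the liver without Cre. But this allele encodes only tdTomato, and nobody is giving diphtheria toxin. Read-through would at most make some cells faintly red. Dre-negative littermates match the p16 knock-in and differ by exactly the allele we are asking about. I will keep them, give both groups identical tamoxifen and CCl4, and compare collagen as drafted.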